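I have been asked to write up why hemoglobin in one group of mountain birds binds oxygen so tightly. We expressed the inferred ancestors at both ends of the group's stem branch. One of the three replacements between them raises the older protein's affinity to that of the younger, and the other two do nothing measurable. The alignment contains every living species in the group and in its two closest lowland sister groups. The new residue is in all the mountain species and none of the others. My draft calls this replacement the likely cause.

Before keeping that sentence, I need both the effect and the timing to hold. The assay gives me the effect. Timing goes wrong when a handful of sampled descendants each acquired a residue separately, and the reconstruction pushes it back into their common ancestor. The mutant would work just as well in that case, and the mistake would show only when someone added the missing relatives, especially early branches lacking the residue.

Here there are no missing relatives to add. Every living species is already in the alignment, the earliest splits within the mountain group carry the residue, and the closest outgroups lack it. That is dense sampling pointing to one origin on the very branch we tested. Another homolog search and a rebuilt pair of ancestors would only repeat what we have.

I will go ahead with the usual write-up, reporting the binding curves, the site's posterior probabilities at both nodes and the species coverage. The sentence naming this replacement as the likely historical cause stays.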